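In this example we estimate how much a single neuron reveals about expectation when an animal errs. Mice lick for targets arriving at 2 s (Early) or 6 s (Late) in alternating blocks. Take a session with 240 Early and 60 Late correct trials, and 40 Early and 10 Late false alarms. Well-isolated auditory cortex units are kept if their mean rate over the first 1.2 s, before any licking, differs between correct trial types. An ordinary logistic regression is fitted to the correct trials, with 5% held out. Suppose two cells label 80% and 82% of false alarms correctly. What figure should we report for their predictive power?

Let's first write down what a useless cell would score. Early makes up 240 of 300 correct trials and 40 of 50 false alarms, so always answering Early earns 80% on both. Our cells got 40 and 41 out of 50.

If we reported those as strong predictions and were wrong, where would the mistake have slipped through? Isolation is good, the window precedes licking, and the rates differ on correct trials. The 15 held-out trials would also score about 80%, because they share the imbalance. None of these checks sees that ordinary logistic regression learns the four-to-one prior in its intercept. Unless a firing rate favours Late by more than fourfold, the model says Early. With noisy single-cell counts, that probably happens on nearly every trial, and scores sitting at the baseline fit this well.

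So we shouldn't report 80% and 82% as predictive power. We check the confusion matrices and average the Early and Late recalls. All-Early predictions give 50% balanced accuracy, and catching one Late trial as well gives 55%. For now we report no demonstrated gain over the 80% baseline. To look for a weaker real signal, we refit with balanced class weights and compare balanced accuracy or ROC area with a block-preserving shuffle, remembering that ten Late errors allow only a rough estimate.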